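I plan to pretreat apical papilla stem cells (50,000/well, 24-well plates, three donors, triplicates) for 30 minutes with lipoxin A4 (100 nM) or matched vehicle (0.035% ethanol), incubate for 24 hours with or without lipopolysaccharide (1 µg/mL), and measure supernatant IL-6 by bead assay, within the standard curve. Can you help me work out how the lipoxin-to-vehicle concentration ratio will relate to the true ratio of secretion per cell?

The concentration ratio should closely track the true ratio of secretion per cell, averaged over the 24 hours. If lipoxin halves IL-6 output per cell, you should measure about 0.5.

IL-6 is fairly stable in culture medium, so its final concentration is approximately the secretion rate per cell multiplied by average cell number and time, divided by volume. Time and volume cancel between your conditions. Your measured ratio is therefore the per-cell ratio multiplied by the ratio of average cell numbers.

That leaves the question of whether lipoxin could change cell number enough to matter. Both arms start with 50,000 cells, and these cells take roughly one to two days to double, so there is little time to diverge. Even if lipoxin gave 10% more cells by harvest, the average difference over the collection period would be roughly 5%, turning a true ratio of 0.50 into about 0.53. That is within ordinary well-to-well and bead assay variation. Neither 100 nM lipoxin nor 0.035% ethanol should kill cells, and the ethanol is shared anyway. Readings within the standard curve also avoid compression of the ratio by assay saturation.

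Average the triplicates and calculate each donor's lipoxin-to-vehicle ratio, separately with and without lipopolysaccharide. The geometric mean across your three donors is then your estimate of the fold change in secretion per cell.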